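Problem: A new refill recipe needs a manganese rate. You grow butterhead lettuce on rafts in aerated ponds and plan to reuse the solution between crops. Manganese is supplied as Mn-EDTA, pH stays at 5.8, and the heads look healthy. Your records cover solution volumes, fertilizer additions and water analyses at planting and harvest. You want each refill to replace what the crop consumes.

Records like these come from sampling the water, so they register all manganese that leaves it, whether or not it enters a plant. The share found in neither plants nor solution ranges from none to over half, even with chelate and steady pH. The cause is unconfirmed. A recipe based on depletion could therefore assume twice the real uptake.

Remedy: Base the rate on tissue.

1. Dry, weigh and analyze young leaves, mature leaves and roots separately. Do not assume that the roots hold any shortfall.
2. Multiply each dry mass by its manganese concentration and add the products to get uptake. Divide by total dry mass for the whole-plant concentration.
3. Set the refill concentration to your target whole-plant concentration times dry mass produced per liter transpired, about 3 g/L for greenhouse lettuce at ambient carbon dioxide. A target of 0.05 mg/g gives 0.15 mg/L.

Until you have tissue results, treat depletion as an upper bound, with no fixed discount. Raise the rate only if tissue shows a need, since plants can be sufficient even when dissolved manganese is undetectable at harvest.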